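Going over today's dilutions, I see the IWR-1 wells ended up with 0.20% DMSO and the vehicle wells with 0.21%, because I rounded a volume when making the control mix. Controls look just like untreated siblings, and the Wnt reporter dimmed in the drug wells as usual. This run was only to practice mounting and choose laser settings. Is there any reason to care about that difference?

No, there is no reason to care about it here. A difference of 0.01 percentage points of DMSO is comparable to ordinary pipetting error at small volumes, and both concentrations are well tolerated. Your controls look normal and the reporter responded as usual, so the run has done its job.

Note the actual volume and keep the laser settings you chose, provided the brightest controls aren't saturated and the dimmed signal is still above background.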